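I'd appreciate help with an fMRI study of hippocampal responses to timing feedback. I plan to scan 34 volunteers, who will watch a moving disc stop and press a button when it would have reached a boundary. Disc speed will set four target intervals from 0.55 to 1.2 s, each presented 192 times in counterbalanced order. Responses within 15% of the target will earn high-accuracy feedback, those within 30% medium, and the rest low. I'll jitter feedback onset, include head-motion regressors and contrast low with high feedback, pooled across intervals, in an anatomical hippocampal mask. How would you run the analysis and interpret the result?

Let's first ask which trials end up in each feedback bin. If low feedback came mostly from one interval, our contrast could really be about disc speed or duration. Timing scatter grows roughly in proportion to the interval, and our windows do too: high accuracy means within about 83 ms at 0.55 s and 180 ms at 1.2 s. That removes the main source of imbalance. Motor noise and a pull towards the average interval may leave extra errors at the extremes, especially the shortest, but we should have both outcomes across intervals and can model the remainder.

Do we have enough low trials? With timing scatter of roughly 15 to 20%, about 5 to 13% of responses would miss by over 30%. That gives roughly 35 to 100 of 768 trials per person, and more with bias, which is workable across 34 volunteers.

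Could movement or the button press leak into the feedback estimate? The haemodynamic response is slow, but every trial contains a press, and jitter helps separate feedback from what precedes it. This should be a modest concern.

We would fit each participant with high, medium and low feedback regressors at feedback onset, plus regressors for tracking and timing by interval, the response, head motion and drift. We would average low minus high within the anatomical mask and test it against zero across participants, using small-volume correction for any voxelwise claims. Tabulating feedback by interval and repeating the contrast with intervals equally weighted gives us a simple check on pooling.

A reliable difference would mean that the hippocampus is sensitive to timing-accuracy feedback, with a negative value indicating a greater response after accurate trials. Because feedback follows performance, this includes error, reward and surprise. To argue that it supports learning, we would also ask whether the response predicts improvement on subsequent trials.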